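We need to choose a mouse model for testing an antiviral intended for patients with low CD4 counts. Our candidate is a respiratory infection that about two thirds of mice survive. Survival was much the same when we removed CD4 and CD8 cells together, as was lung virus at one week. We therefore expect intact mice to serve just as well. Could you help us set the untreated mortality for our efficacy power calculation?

Your patients mainly lack one subset, whereas your pilot removed two. Mortality after CD4 loss alone could be much higher, because the remaining T cells may do damage when unrestrained. Taking away both can conceal this, leaving you with the wrong model and the wrong baseline.

First establish that baseline with simultaneous isotype, anti-CD4, anti-CD8, and dual-antibody arms. About 25 mice per arm gives 80% power if survival falls to a fifth, using log-rank tests against isotype at 0.05/3. Allow roughly three times as many for a fall to two fifths. Verify lung depletion and preservation of the untargeted subset. Sustain depletion, collect daily weights, and measure survivors' lung virus around week three, since your early sample could miss persistent infection.

Many models show no advantage from losing both subsets, so check yours with corrected dual-versus-single comparisons. If one appears, replicate it and assess lung injury alongside virus. More injury without more virus suggests immune damage, which an antiviral might not relieve.

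Then base your efficacy calculation on mortality in the CD4-depleted arm, allowing for its uncertainty.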